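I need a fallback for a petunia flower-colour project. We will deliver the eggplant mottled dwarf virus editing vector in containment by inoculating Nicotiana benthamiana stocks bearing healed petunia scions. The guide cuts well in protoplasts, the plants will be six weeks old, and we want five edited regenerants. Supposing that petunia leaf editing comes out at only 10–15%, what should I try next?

You would have a reagent that works in isolated cells and underperforms in an assembled system, with only one layout tried. That points towards delivery. A layout that looks ideal for transport can still leave much of the recipient unreached, since entering a tissue and spreading through it are separate things.

Your scion is the obvious phloem sink, so its position is easily left unquestioned while months go into new guides. Yet with this vector, tobacco is edited about three times as heavily when it is the rootstock, probably because it becomes more widely infected. Whether petunia does the same needs testing.

Reverse the graft first. Cut back the petunia, sparing several leaves and their buds, and insert an N. benthamiana wedge. Allow seven days for healing, then inoculate two scion leaves. Run the original arrangement alongside, and compare indels in young petunia leaves.

Culture from the better one, allowing for a further loss. In tobacco, edited plants emerge at roughly half the leaf frequency, seemingly because infection hinders regeneration. If you reach 40%, provisionally expect one edited shoot in five, and raise about 40 to secure your five.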